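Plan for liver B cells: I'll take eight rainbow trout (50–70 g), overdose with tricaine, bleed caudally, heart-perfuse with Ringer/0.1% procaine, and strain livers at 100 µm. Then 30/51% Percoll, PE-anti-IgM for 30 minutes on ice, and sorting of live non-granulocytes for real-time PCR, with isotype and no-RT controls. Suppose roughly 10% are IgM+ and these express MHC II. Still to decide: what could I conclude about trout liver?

The Percoll step enriches leukocytes and removes most hepatocytes, while anti-IgM marks cells carrying surface IgM. The percentage therefore refers to recovered, live, non-granulocyte cells. The isotype control sets the staining background, and the no-RT control checks that the MHC II signal comes from RNA.

Trout blood is rich in IgM+ B cells, so could these simply be blood cells left in the liver? That would be a serious concern in an unperfused organ. Here, caudal bleeding followed by perfusion with procaine, which helps keep vessels open, should remove most freely circulating cells. Provided the livers blanch and the suspensions contain few red cells, residual blood is unlikely to account for the population.

I could conclude that trout liver contains a substantial population of IgM+ B cells, about a tenth of the gated leukocytes, either within the tissue or adhering to its sinusoids. Their MHC II transcripts fit B cell identity and suggest a capacity to present antigen. I will report the mean and spread across the eight fish.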